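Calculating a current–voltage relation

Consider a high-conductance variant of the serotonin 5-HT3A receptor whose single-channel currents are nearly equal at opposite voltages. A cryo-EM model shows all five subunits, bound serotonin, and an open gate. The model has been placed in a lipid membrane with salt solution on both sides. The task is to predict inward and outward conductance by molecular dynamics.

A quick calculation with the backbone fixed as deposited may report rectification that the receptor lacks, with inward conductance several times too small. The reason is that cramped extracellular portals can starve even an open gate of ions. Therefore, free the backbone for roughly a microsecond at zero voltage, with serotonin loosely tethered. After the portal radii stabilize, select two or more representative snapshots with open, water-filled pores, and use these as restraint targets under voltage. Validation remains limited, so compare each polarity with experiment.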